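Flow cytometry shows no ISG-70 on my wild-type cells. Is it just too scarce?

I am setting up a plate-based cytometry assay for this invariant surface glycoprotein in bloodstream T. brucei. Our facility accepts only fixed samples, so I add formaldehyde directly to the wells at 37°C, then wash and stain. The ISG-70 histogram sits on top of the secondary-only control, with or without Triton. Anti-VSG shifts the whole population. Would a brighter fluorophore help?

Best answer: A brighter dye helps only if the antibody reaches its target, and your fixation may be preventing that.

At 37°C, formaldehyde seems to link the mobile VSG molecules into a cover over their shorter neighbours, including ISG-70. Detergent strips lipids without opening this cover. Your VSG control looks fine because its epitopes remain on the outside. A cytometer depends on antibody access just as a microscope does.

The remedy is to get the cells cold and washed before they meet formaldehyde, which probably fixes the coat with gaps still in it.

1. Prepare ice-cold PBS (pH 7.5) with 10 mM glucose and 40 mM sucrose, and ice-cold 6% paraformaldehyde. Precool the centrifuge to 4°C. Keep the glucose in, as de-energized cells may shed their coat.
2. Transfer each sample straight into five volumes of the cold buffer, using tubes or a deep-well block on ice.
3. Spin at 4°C, remove the medium and give an extra cold wash to clear serum.
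4. Gently resuspend in 100 µl of ice-cold buffer and add 100 µl of the fixative, making 3%. Keep at 0°C for 10 minutes. Room temperature is not a safe substitute.
5. Wash twice in cold buffer.
6. Block in suspension for one hour with 5% BSA and 0.1 M methylamine. Stain, wash and acquire. Blocking and staining need no ice.

This effect is known from qualitative imaging of just two proteins, so measure its size in your own assay. Split one culture between 0°C and 37°C fixation, stain each with and without 0.1% Triton, and hold detector settings constant. Give each condition its own background control. A shift that requires cold fixation but no detergent points to an external epitope shielded by the coat. Until you have checked this, the flat histogram is no evidence of low abundance.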